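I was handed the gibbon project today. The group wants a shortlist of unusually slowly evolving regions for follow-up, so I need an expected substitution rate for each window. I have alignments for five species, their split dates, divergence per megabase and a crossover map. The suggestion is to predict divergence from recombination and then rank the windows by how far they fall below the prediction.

Chromosome ends often recombine heavily and can diverge faster, enough to make an overall trend positive while the interior's is negative. My baseline could therefore slope the wrong way, flagging ordinary high-recombination interior windows.

If my divergence profiles rise terminally, I'll plot divergence–recombination covariance against split time twice, using everything and then the central half. Negative, falling central values that survive different cutoffs would suggest purifying selection slows substitution where recombination is higher. I'd then fit the interior separately. Support for this reversal is mixed, so I'll test every chromosome.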